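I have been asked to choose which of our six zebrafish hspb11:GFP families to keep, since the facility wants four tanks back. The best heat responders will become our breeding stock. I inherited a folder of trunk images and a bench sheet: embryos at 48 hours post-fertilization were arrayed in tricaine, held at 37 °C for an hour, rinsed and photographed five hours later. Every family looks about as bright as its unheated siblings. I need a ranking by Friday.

Before ranking anything, I need to know that these embryos could respond. Warming seems to switch on this reporter by making muscle overactive, so tricaine during that single hour can erase the induction. I could be discarding excellent families.

I will heat fresh clutches in anesthetic-free medium and immobilize them only for photographs, 4–5 hours afterward. Each family's score will be its mean heated fluorescence divided by its mean unheated fluorescence. Because the heat evidence rests on one line, I will also include heated and unheated siblings in tricaine, expecting their ratio to stay near one.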